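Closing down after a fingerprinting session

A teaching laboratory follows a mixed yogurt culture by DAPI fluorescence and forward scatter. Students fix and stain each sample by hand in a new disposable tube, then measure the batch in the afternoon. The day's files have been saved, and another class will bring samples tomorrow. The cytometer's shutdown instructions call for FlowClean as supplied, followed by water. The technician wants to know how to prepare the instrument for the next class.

Cleaner strength becomes a concern when an automated sampler fixes and stains cells in a syringe and chambers that are washed between samples. With only two water rinses, neat or 10% FlowClean can distort DAPI fingerprints, probably because residual protease and detergent act on the next sample as it incubates. Such systems call for a 1% wash in ultrapure water, checked with the organisms concerned.

In this laboratory, fixation and staining take place in new tubes that have never held cleaner. The cells therefore do not incubate with wash residue, and the task is ordinary instrument maintenance.

The technician should use FlowClean as supplied, run it for the time specified by the manufacturer, complete the prescribed water rinse and shut down normally. Tomorrow, the usual startup flush, background check and quality-control beads should precede the first sample. There is no reason to dilute the cleaner here, since a weak between-sample wash is no substitute for the cytometer's maintenance cleaning. The students can prepare their samples exactly as before.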